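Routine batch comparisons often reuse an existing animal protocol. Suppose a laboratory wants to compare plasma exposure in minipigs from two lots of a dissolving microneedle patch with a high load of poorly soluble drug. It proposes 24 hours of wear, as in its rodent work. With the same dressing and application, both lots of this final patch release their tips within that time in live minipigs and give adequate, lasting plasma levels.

A borrowed wear time fails when tips are still undissolved at removal. This happens with large, dense, high-load islatravir patches on minipigs, which call for 48 hours despite delivering within a day in excised skin.

Here, however, both release and sustained exposure are already established for the final patch in the living target species. Nothing is preventing a depot from forming, so longer wear is unnecessary. Randomise the animals between lots, apply the patches identically, remove them at 24 hours and compare the areas under the plasma curves.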